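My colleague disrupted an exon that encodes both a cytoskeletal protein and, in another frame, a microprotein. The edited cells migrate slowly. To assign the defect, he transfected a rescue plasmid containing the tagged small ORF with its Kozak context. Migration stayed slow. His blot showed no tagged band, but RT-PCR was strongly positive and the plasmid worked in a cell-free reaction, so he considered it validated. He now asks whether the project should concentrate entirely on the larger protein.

Dropping the microprotein now would treat a rescue that may never have supplied it as proof that it does nothing. Ribosomes can scan past an internal ORF's start when native upstream sequence is missing, even on plentiful mRNA. The cell-free check offers little reassurance, since an extract can favor a short leader that fails in plasmid-transfected cells.

He should first establish expression in the edited line. That means comparing his plasmid with two that extend to the transcript's native 5′ end, one intact and one with its upstream AUGs mutated. With 3′ sequences held constant, he should measure protein and mRNA from each. Even the intact leader may help despite its AUGs, but the mutated one is the likelier source of high yield. Any switch to mRNA delivery needs a fresh comparison, as the advantage may be smaller.

Support for this effect is limited, so success is not assured. Once a construct gives a band, he should repeat the migration assay beside its start-codon mutant. Only then can the rescue guide the project's direction.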